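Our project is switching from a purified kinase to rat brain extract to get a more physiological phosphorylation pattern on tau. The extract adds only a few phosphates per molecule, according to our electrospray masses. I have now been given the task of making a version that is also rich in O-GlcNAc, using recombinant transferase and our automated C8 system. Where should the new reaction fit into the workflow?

It belongs ahead of the extract. Light phosphorylation sounds harmless, yet just four or five phosphates are enough to stop C8 from detectably enriching glycosylated tau, and any help they give the transferase is small. I will glycosylate the bare protein, fractionate it, and use electrospray to find the sugar-rich tubes. The leftovers go through a second reaction and separation. Then the enriched material goes into extract containing 10 µM PUGNAc, so that O-GlcNAcase cannot undo my work. Overall phosphorylation should change little, although sites beside the sugar may fall.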